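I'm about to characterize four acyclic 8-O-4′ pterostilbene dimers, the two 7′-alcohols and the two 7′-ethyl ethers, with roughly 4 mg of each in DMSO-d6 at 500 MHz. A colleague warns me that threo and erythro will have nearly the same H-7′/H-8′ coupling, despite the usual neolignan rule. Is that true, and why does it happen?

Yes, both isomers give about 6–7 Hz in that solvent. Your alcohols will be practically indistinguishable by coupling, and the threo ethyl ether will be only about half a hertz higher than its partner.

The cause could be that the C-7′–C-8′ bond turns more freely in DMSO and averages the couplings. Alternatively, DMSO may disrupt an internal hydrogen bond in the alcohols, with the ethers, which lack that bond, perhaps looking alike in any solvent.

Plan around carbon shifts. Run all four under identical conditions and referencing, and compare alcohol with alcohol and ether with ether. Find the carbons by HSQC and HMBC, remembering that C-7′ is upfield of C-8′ in the alcohols but downfield in the ethyl ethers. Within each pair, published precedent makes threo the isomer with both carbons downfield, by about 0.5 ppm at C-7′ and up to about 1 ppm at C-8′.

Afterwards, look for a larger threo coupling in acetone-d6, although your pairs won't necessarily separate. Accept the labels where it appears, and otherwise hold them as provisional pending a standard or crystal structure.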